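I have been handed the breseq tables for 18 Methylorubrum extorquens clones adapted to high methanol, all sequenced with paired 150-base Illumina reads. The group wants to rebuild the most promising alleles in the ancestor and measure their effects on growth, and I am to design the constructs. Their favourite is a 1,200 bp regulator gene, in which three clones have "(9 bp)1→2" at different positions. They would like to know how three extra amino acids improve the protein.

Before I order anything, I need to know what these alleles really are. This organism carries insertion sequences (IS), many of which duplicate their target when they land, leaving target, element, target. Short reads cannot span the element, and its internal reads map to copies elsewhere. breseq can end up listing only the duplication, with no element named. If I copied the table literally, I might build a slightly longer protein when the evolved clone has an interrupted gene.

I will first flag every short sequence that goes from one copy to two, and compare its length with the target duplications of this strain's elements. Where those are unknown, I will look for lengths recurring at unrelated loci. Matches become provisional IS insertions, multiples of three included.

Next I will inspect the raw reads, with their clipped portions and mates. An insertion sends reads from the two flanks into opposite ends of an element. A tandem duplication gives reads holding both adjacent copies, with unique sequence on either side.

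Then I will amplify each candidate for reconstruction, plus a representative of each duplication length, beside the ancestor. I need unique flanking primers and enough extension time for several kilobases. An element typically adds 0.5–2 kb, occasionally over 3 kb, while nine bases barely move a band. Sanger sequencing from both ends will establish identity, orientation and flanking repeats, since duplication length cannot identify the element.

The mutant length is ancestral length + element length + one target length. If the element were 1,300 bp, this gene would span 1,200 + 1,300 + 9 = 2,509 bp. I would draw the element between the repeats, call the gene interrupted, and record the duplication and its junctions as one event, marked confirmed or inferred.

Real tandem duplications occur, and the error rate of judging by length is unknown. The construct designs will therefore wait for these checks.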